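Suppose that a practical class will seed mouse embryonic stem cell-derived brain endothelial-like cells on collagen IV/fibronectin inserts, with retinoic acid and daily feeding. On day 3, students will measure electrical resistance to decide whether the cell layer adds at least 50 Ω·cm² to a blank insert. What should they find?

A developing system is being judged once, and early. That can make slowness pass for inability, as when Impatiens buds seem to resist gene transfer after three days with Agrobacterium, yet accept genes after six. These mouse cells are also slow, needing about a week to reach 350–400 Ω·cm².

To change a verdict, however, the shortfall must put the reading on the wrong side of the pass mark. Here even the immature layer gives roughly 140 Ω·cm², and further tightening would only widen the margin.

The class should therefore expect a clear yes. Measure on day 3 as planned, subtract the blank's resistance, multiply by the membrane area, and compare the result with 50.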